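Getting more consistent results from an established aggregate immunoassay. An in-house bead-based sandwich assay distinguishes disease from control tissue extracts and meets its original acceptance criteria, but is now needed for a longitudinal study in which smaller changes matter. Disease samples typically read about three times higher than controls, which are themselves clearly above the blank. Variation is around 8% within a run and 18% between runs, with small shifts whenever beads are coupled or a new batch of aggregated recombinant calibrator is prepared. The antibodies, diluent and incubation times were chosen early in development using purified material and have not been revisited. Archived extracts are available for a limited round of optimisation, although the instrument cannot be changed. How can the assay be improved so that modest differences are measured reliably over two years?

Tackle the between-run variation first, starting with the calibrator and beads. Make a large pool of disease extract, freeze enough single-use aliquots at -80°C for the whole study, and use it as the master calibrator, since recombinant aggregates differ between preparations. Couple one large bead lot if stability allows, and bridge any replacement using about 20 extracts over three runs.

Most importantly, run all time points from each subject together, in randomised duplicate wells, so that comparisons depend mainly on the 8% variation. That reduces the smallest analytically convincing change between two results from about 50% to 22%. If samples cannot wait, rerun a baseline aliquot alongside each new one.

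Spend the archived extracts on one small factorial experiment covering diluent, detector concentration and incubation time, because conditions chosen on purified protein may not suit tissue. Try half and double the current concentration and time, selecting for precision and dilutional linearity. Include an immunodepleted control extract: if signal remains, improve blocking, and screen other antibodies if that fails. If it disappears and your protein normally forms oligomers, these may be raising the controls, even with the same antibody for capture and detection. A detector against an epitope exposed only by unfolding might then help, but switch only if it separates real disease and control extracts better.

Then lock the protocol, including extraction, and confirm it over six runs, aiming for 10 to 12% between runs. Chart independent low, medium and high control pools on every plate to catch drift.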